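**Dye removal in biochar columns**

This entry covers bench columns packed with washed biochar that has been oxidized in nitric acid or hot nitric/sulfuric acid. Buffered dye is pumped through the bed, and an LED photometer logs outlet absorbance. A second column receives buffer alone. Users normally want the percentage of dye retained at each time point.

Ordinarily, one subtracts the buffer column's trace. However, washed beds can release fragments that apparently bind dye and red-shift it about 35 nm, which subtraction cannot undo. Escaping dye then looks retained.

1. Scan the feed and both effluents, because one LED cannot reveal a shift.
2. Compare blank-corrected peak position and shape with the feed for every packing, dye and pH, because susceptibility is poorly mapped.
3. Spike dye into blank effluent to confirm normal response.
4. Calculate 100 × (1 − outlet concentration/feed concentration) only if both checks pass. Otherwise, report retention as unquantifiable, because the calibration no longer applies.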